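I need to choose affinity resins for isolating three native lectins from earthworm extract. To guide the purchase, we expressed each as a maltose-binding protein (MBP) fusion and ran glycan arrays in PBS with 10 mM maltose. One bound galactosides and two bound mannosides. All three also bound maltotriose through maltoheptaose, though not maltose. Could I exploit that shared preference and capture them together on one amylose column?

The shared preference matches the one component all three constructs have in common, which is MBP. Your native lectins lack it and may run straight through amylose. Even at 10,000 times its Kd, maltose can clear weaker spots while leaving the tag on maltotriose and longer chains.

Before buying resin, repeat the arrays with maltotriose, which MBP holds about sixfold more tightly. Preincubate each fusion for 15 minutes in PBS, pH 7.4, with 0.1% BSA, required metals and **10 mM maltotriose**, and keep the sugar present with the antibodies. Use **1 mM maltotriose throughout washing**, twice with 0.01% Tween-20 and then once without.

Validation of these conditions is sparse, so confirm that MBP alone, at equal molarity and with identical detection, binds maltodextrins without competitor and loses them with it. Choose resins from hits that appear in every replicate but not in that blocked control. Galactose and mannose supports are the likely candidates.

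Maltotriose could hide real α-glucan binding too. Consider amylose only if a lectin binds those glycans after MBP has been removed or replaced.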